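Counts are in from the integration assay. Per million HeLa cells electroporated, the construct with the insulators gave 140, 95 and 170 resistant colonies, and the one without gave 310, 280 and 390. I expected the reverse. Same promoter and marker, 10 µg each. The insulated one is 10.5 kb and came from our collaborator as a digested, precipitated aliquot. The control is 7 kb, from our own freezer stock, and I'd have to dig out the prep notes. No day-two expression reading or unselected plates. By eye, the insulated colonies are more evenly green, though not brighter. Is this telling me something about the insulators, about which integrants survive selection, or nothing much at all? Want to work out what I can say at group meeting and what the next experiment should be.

It says little about the insulators yet. You can report 2.4-fold fewer colonies, with these explanations unresolved:

- The DNA differed, which is my best bet. Equal mass gave a third fewer insulated molecules, leaving a 1.6-fold gap, and larger plasmids deliver less well. Precipitation losses or a cut within the cassette could contribute. Check whether your control was circular. Linearizing often helps, but may lower yield after electroporation, possibly because linear DNA is degraded, so test this in your HeLa cells.
- Even fluorescence fits reduced variegation, but you only see survivors. Protection from silencing should, if anything, add colonies.

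Next, prep both plasmids together, cut half of each once in the backbone, purify, quantify and check on a gel. Electroporate equimolar amounts of the cut and uncut forms on three days, matching total DNA with carrier and including day-two flow and unselected plates to correct for delivery and survival. Then follow clones by flow for a month off selection to test insulation itself.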